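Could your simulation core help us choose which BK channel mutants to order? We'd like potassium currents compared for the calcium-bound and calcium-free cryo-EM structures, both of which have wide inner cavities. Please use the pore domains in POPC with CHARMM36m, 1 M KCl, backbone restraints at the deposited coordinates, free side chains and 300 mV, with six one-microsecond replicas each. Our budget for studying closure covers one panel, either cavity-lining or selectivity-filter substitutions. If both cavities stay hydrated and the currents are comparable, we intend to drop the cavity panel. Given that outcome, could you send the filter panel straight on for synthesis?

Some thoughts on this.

Dropping the cavity panel only makes sense if this simulation could have detected a cavity gate. A BK channel of roughly 250 pS at 300 mV passes 75 pA, or about 470 ions per microsecond. Fixed-charge force fields often underestimate potassium conductance around tenfold, so I might collect a few hundred crossings over six replicas. That would reveal complete closure, although an overly resistive filter could mask a moderate cavity barrier.

Real calcium-free BK, with resting voltage sensors, is almost always shut. A faithful closed model should therefore give essentially no crossings. Comparable currents would mean that I had failed to reproduce closure anywhere, including at the filter, which would be conducting in both structures.

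Could the setup miss a real cavity gate? A wide cavity can still close if its hydrophobic lining expels water or admits lipid tails, and calcium-free BK has a more hydrophobic lining and side openings to the membrane. Wetting is sensitive to changes in radius of an ångström or two, just the motions that backbone restraints suppress. Free side chains only partly compensate. Lipids diffuse a few nanometres per microsecond in the open bilayer, so threading through a restrained gap could easily take longer than a replica. Meanwhile, 300 mV supplies about 12 kT per charge, and even part of that drop could favour a wet, ion-occupied cavity. All six replicas would share these biases.

The restraints could equally suppress filter closure, so this outcome cannot choose between the panels, and I am confident of that. I am less sure where the real gate lies, but the structures differ around the cavity while their filters are nearly identical, which inclines me toward the cavity substitutions.

I would not send the filter panel on that result. I would hold the order and rerun both states with the pore helices released and longer equilibration at zero voltage, following cavity water and lipid entry before measuring currents.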